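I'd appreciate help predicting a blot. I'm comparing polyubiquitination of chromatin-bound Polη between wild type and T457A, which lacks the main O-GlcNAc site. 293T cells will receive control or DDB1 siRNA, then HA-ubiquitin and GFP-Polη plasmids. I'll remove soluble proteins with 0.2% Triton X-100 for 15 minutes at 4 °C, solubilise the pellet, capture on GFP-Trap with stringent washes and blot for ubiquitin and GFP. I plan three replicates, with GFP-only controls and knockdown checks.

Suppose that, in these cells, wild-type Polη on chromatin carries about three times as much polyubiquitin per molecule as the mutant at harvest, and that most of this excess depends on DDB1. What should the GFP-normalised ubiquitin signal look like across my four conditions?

Dividing the ubiquitin smear by captured GFP-Polη estimates ubiquitin per molecule, and stringent washes limit signal from partners. Could p97 distort this by extracting one variant faster? That could help explain why the chromatin pools differ, but your threefold difference already describes what remains on chromatin at harvest. That is the pool you are sampling, so the prediction is unchanged.

Setting T457A with control siRNA to 1, expect roughly 3 for wild type with control siRNA, seen as a stronger high-molecular-weight smear. With efficient DDB1 knockdown, wild type should fall to roughly 1 to 1.5, while T457A should stay near 1 or dip slightly. Knockdown should therefore close most of the gap.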